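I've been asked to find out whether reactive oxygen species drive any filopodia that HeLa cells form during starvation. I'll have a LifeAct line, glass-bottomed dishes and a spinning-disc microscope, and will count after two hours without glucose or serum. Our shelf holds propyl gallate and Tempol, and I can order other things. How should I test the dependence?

I'd be blocking a family of molecules whose members turn into one another. A scavenger can clear one by making another, and if the product is the messenger, the response survives or grows.

In starved U2OS cells, 20 µM propyl gallate increases filopodia, probably by converting external superoxide into H₂O₂, which enters and signals. For HeLa, and for Tempol, that is only a suspicion, but a count that refused to fall could make me dismiss ROS wrongly.

So I'll order catalase, which destroys H₂O₂. First I'll titrate H₂O₂ on fed cells, around 0.2 mM, looking for a nontoxic dose that induces filopodia, and confirm that 60 µg/mL catalase blocks it. Then I'll starve cells with and without catalase. Suppression there, with induction by peroxide, would support H₂O₂ mediation. If I try propyl gallate and counts rise, I'll check whether catalase cancels the rise.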